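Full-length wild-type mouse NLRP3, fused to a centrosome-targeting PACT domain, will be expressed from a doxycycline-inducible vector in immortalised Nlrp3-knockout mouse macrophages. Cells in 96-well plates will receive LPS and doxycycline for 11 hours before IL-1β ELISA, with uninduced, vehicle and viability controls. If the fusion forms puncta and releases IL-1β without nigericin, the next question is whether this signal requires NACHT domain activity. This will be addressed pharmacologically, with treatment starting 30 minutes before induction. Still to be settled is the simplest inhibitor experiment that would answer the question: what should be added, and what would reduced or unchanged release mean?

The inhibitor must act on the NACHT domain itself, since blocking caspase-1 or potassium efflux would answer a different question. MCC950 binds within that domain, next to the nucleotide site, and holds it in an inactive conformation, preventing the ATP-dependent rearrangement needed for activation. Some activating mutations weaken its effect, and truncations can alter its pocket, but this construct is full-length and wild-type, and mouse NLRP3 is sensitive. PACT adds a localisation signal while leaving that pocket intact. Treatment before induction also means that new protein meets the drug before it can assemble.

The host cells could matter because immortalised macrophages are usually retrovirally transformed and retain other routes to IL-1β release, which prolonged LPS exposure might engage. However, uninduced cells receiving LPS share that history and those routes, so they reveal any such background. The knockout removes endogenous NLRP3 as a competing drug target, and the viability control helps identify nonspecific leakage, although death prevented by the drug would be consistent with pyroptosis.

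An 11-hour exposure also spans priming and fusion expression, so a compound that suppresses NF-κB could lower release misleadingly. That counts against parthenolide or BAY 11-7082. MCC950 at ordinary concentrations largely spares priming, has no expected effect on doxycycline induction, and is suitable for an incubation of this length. That selectivity makes a fall informative, but would unchanged release mean anything? The drug stabilises the closed state, and a fusion that signals without nigericin may already be pushed out of that state by clustering. It could then escape MCC950 while still needing its NACHT domain, so an intact pocket and early dosing do not guarantee sensitivity.

Reasoning goes no further than that, and the rest comes from a small amount of experimental evidence. Centrosome-clustered NLRP3 tends to keep signalling in 10 µM MCC950, whereas inhibitors with other mechanisms still suppress it. MCC950 alone thus risks a false conclusion of NACHT independence.

The experiment should compare MCC950 and vehicle with 1.5–6 µM CY-09, reported to act at the ATP site, all added 30 minutes before induction. TNF in the same supernatants will check that priming is spared. A graded fall in IL-1β with normal TNF and viability would support a NACHT requirement even if MCC950 fails. Resistance to both would suggest bypass only if a Walker A version of the fusion, unable to bind ATP, also signals.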